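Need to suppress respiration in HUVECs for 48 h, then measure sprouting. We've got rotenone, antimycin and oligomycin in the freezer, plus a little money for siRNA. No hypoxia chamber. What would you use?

I would use antimycin A, starting at about 25 to 100 nM. HUVECs make most of their ATP by glycolysis and generally tolerate it for 48 hours. First test 10 nM to 1 µM and take the lowest dose that fully suppresses oxygen consumption while sparing viability. If you cannot measure respiration, increased lactate output per cell is a rough guide.

Use complete endothelial medium, changed daily, with matched vehicle. Keep the drug in the gel and overlay during sprouting, so that inhibition stays constant. For a spheroid assay, use about 500 to 1,000 viable cells per spheroid in collagen, add 25 ng/mL VEGF, and measure at least ten spheroids per condition after 24 hours, in three independent experiments.

Antimycin slows proliferation, which can itself reduce sprouting, so count cells in parallel and include an arm with 1 mM pyruvate and 50 µg/mL uridine. Recovery would point to a biosynthetic limitation.

Confirm the result with oligomycin at about 10 to 100 nM, bearing in mind that it leaves leak respiration running. Rotenone is my last choice because it can also disrupt microtubules, confounding sprouting. Save the siRNA money until you have a phenotype, then try two siRNAs against UQCRFS1, allowing 72 to 96 hours for the protein to fall.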